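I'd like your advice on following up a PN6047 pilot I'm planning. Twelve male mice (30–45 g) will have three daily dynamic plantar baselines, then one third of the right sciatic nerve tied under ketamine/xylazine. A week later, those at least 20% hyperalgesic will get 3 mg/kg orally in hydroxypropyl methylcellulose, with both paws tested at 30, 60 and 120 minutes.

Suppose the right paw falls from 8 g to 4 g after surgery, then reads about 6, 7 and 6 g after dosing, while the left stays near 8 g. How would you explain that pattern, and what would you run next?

The drop from 8 to 4 g on the operated side alone is what partial sciatic ligation should produce. Against that 4 g deficit, readings of 6, 7 and 6 g are about 50%, 75% and 50% reversal.

Could the mice just be slower to withdraw? Sedation or motor impairment should raise the left threshold too, and it stays put. The anaesthetic is long gone after a week. Selecting sensitive animals invites some regression to the mean, but a 50% fall is well past your 20% cutoff, so that should be small. Without a vehicle group you can't subtract handling and retesting effects, though a 3 g recovery that rises and then recedes fits drug absorption and clearance much better.

I'd read it as PN6047 partly reversing neuropathic mechanical hypersensitivity, peaking around an hour, without altering normal thresholds. Next, run a randomised, blinded comparison of vehicle with 1, 3 and 10 mg/kg, extending to four or six hours, and add a naltrindole pretreatment arm to test δ receptor dependence.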